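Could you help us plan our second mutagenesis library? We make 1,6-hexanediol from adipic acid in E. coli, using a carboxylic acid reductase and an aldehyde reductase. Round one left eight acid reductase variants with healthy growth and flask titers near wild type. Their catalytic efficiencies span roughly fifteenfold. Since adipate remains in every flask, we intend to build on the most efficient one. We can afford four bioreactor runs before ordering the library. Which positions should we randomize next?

Settle the parent before choosing positions, because your library may be aimed in the wrong direction. At bioreactor flux, a fast reductase can outrun aldehyde removal. The excess harms cells and can revert to acid, so remaining adipate does not establish that you need speed. Your low-flux flasks may never expose this.

1. Retain all eight, including those leaving the most adipate.
2. Place them on an activity scale relative to wild type, using both kcat/Km and v = kcat × S/(Km + S) at low and high plausible substrate levels.
3. Run wild type, your best flask producer, your slowest variant, and one in the biggest remaining gap. Protect the slow slot even if that enzyme is tenfold less efficient.
4. Sample diol, acid and cell density throughout, adding aldehydes if you can.
5. Replicate the winner and challenge it in fed-batch before ordering anything.

Support for slower enzymes is limited, so let these runs choose the parent. If production stalls during feeding, examine the aldehyde reductase and its cofactor, since further upstream mutations may add nothing.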